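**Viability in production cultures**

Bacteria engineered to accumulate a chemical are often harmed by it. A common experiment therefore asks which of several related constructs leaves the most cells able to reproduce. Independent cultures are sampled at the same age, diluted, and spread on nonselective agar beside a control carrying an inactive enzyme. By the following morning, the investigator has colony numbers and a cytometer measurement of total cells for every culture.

Each strain must be counted until its colony number stops rising. Stressed cells can continue to yield new colonies for about five days, probably because injury delays their return to growth. Since the delay varies among constructs, one early deadline penalizes slow recovery, even when the slower strain is much more viable.

Mark the overnight colonies and retain several dilutions at room temperature, protected from drying. Keep blank plates equally long. Record additional colonies daily, planning on five days or more, and end when all strains have had two consecutive days with none.

Select plates bearing about 30–300 final colonies and apply these formulas:

CFU/mL = colonies / (mL plated × dilution fraction)

Culturable fraction = (CFU/mL) / (total cells/mL)

The control should approach one CFU per cell. Report recovery time separately, because it does not predict survival.

Support for any particular duration is limited, so determine it afresh for each construct and culture age. Overnight readings give a fair comparison only when the ratio of overnight to final counts is similar across strains.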